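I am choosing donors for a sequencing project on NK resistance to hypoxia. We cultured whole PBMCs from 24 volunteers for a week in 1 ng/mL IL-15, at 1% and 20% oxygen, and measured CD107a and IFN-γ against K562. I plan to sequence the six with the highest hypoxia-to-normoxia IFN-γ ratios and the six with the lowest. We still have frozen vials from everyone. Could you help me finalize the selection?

Rerank them before sequencing, because your top six may simply have the fastest-dividing controls. Oxygenated NK cells lose cytokine output as they divide, which probably explains why day 3 suppression becomes an IFN-γ advantage by day 7. Degranulation also converges, while killing stays depressed. Thaw whole PBMCs, add a division dye, and challenge on day 3 at their assigned oxygen levels. Rank the background-subtracted ratios, inspecting both arms and comparing equal division counts. Confirm your picks by measuring target death. This timing has limited support, so try both days on a few donors first.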